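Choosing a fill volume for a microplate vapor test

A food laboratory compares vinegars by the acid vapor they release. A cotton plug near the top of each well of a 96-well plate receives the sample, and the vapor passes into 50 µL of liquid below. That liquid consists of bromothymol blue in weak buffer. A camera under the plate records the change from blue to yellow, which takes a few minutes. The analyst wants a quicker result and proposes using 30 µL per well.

The usual way to speed up a vapor test is to thin the receiving layer, and its flaw is the assumption that the detector works equally well in less liquid. That assumption fails for cultured cells reporting odorant receptor activity through a luminescent cAMP sensor. Going from 50 to 20 µL can cost such cells about two thirds of their peak, possibly through drying, osmotic stress or loss of substrate, so those assays should start at 50 µL.

Here the detector is a dissolved dye. There are no cells to stress and no enzyme to supply with substrate. A smaller volume shortens the diffusion path and leaves less buffer for the acid to overcome, so the analyst should go ahead.

1. Dispense 30 µL from one batch of indicator into every well, and check that it covers the bottom. Equal volumes ensure that each well needs the same amount of acid to turn.
2. Seat the plugs at a uniform height, clear of the liquid. Leave empty wells between samples to limit stray vapor.
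3. Start the camera under steady lighting. Apply equal volumes of vinegar to the plugs, using too little to drip, and note each addition time.
4. Treat other plugs with water as a blank and with known dilutions of acetic acid as standards, then cover the plate.
5. Record the time each well takes to reach a chosen hue. The shallower liquid will look paler, so confirm that the camera still distinguishes blue from yellow.
6. Average the replicate times and compare them with the standards on the same plate. The blanks should remain blue.

Standards recorded at 50 µL cannot be reused, because the time to the endpoint depends on volume. With fresh standards, an earlier color change can be read in the ordinary way, as faster delivery of acid vapor.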